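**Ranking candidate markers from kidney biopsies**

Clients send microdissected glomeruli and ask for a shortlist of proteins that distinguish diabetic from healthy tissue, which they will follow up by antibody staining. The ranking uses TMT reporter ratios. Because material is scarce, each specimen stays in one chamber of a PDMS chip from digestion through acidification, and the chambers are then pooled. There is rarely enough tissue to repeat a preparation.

Most people would start with the kit's hydroxylamine quench and rank whatever ratios emerge. In PDMS, however, hydroxylamine followed by formic acid can darken channels and form bubbles. Displaced sample could then distort the shortlist.

1. After an hour of labeling, add 200 mM Tris, pH 8, at one third of the labeling volume. This gives 50 mM and consumes free tag while avoiding the bubbling, even in TEAB.
2. Shake for one hour. Chambers mix slowly, and surviving tag could label other specimens in the pool.
3. Add an equal volume of 10% formic acid to reach 5%. If an acid-cleavable surfactant is present, allow 55 minutes at 40 °C to break it down.
4. Photograph the chambers, then pool and desalt on C18. The images let you flag disturbed specimens.
5. Search with TMT as a variable modification and check the fully labeled fraction before ranking, because a tagged peptide may be only partly labeled.

Rehearse on a blank chip before using tissue. The incompatibility rests on limited observation, and the associated peptide losses have not been measured.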